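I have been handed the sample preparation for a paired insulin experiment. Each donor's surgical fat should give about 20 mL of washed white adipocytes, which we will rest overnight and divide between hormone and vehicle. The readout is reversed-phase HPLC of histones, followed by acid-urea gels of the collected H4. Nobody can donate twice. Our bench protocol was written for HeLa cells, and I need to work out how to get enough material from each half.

The HeLa protocol begins by isolating nuclei, and that is the step I should drop. With adipocytes, it can give poor, uneven recovery, and it buys little purity. Over 95% of each cell is fat, and most nonbasic proteins will precipitate in acid anyway. Putting whole cells straight into acid should give me two to three times as much protein.

My sequence will be as follows.

1. I will drain the medium and add 0.33 M (0.66 N) sulfuric acid. The best volume is unsettled, so I will start by matching the packed cells. Only water dilutes it: final molarity = 0.33 × acid volume / (acid volume + residual aqueous volume). Thus 10 mL of acid with 1 mL of leftover water gives 0.30 M.
2. I will immediately give five Dounce strokes.
3. After 10 minutes at 250 × g, I will take off the oil.
4. I will resuspend the pellet in its own aqueous layer and move both to a clean tube, because either could hold histones.
5. The tube will rotate slowly for 2 hours at 4°C.
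6. I will spin at 100,000 × g for 60 minutes at 4°C, then precipitate the supernatant with 25% trichloroacetic acid. A slower spin would need validating.

I can budget on roughly 100 µg per half, by Bradford against albumin. About two-thirds of the Coomassie staining should be histone, although comigrating globins, fatty acid binding protein and ribosomal proteins can flatter that estimate. Our column will provide further purification.

Support for this approach is narrow, so I will first try several acid volumes on split spare cells. I will blot each extract beside whole cells, loading equal cell equivalents, since equal protein would conceal losses. I want nearly all the H3 and at least 70% of the H2B.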